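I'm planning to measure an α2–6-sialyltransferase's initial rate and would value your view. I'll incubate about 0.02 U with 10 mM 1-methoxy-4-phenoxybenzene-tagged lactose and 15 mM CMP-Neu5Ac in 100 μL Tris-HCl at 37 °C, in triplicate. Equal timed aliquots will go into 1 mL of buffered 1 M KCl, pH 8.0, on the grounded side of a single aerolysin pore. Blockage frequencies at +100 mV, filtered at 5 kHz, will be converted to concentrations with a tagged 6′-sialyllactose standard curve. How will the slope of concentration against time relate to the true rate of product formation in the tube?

Let's start in the tube, where 0.02 U in 100 μL nominally makes 0.2 mM product per minute. We use about 2% of the acceptor each minute, so our initial-rate window is roughly five minutes.

Could the enzyme keep working after sampling? We can't assume that KCl stops it, but a 2 μL aliquot, say, drops the substrates to about 20 and 30 μM. With a lactoside Km typically in the millimolar range, turnover per enzyme should fall by roughly a hundredfold. Prompt recordings of equal length then add only a small, nearly constant offset.

Could we be counting something else? The sialylated product is negative, so +100 mV draws it in from the grounded side, and its aromatic tag helps make the blockage resolvable. Tagged lactose is in excess but neutral and poorly captured. CMP-Neu5Ac and CMP are charged, but small and untagged, so they should mostly pass too quickly to register at 5 kHz. A zero-time mixture will show any substrate background.

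So we expect the early slope to be proportional to the true rate, and to match it once we correct for dilution. We multiply the chamber slope by (1000 + v)/v, where v is the aliquot volume in microlitres.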